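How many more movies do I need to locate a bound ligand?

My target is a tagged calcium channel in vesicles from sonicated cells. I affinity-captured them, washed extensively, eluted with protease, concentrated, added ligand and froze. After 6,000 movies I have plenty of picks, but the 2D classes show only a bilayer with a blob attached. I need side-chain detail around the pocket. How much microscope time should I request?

I would remake the sample before estimating that. Vesicles frozen straight after affinity elution can have such weak contrast that alignment stalls, and extra movies may not rescue it. The likely culprit is a haze of residual protein, protease and fragments too small to notice individually. Your concentrator kept everything above its cutoff.

Add gel filtration. Take fresh eluate down to 0.5 ml, clarify it for 2 minutes at 10,000g, and inject it onto a Superose 6 Increase 10/300 in elution buffer at 4 °C. Keep the void peak, usually near 8.5–9 ml, where vesicles emerge ahead of the smaller material. Concentrate that to roughly 30 µl, add your ligand and freeze promptly. A trace that is nearly all void does not mean the run was pointless, since vesicles scatter light and exaggerate their absorbance.

The gain in contrast and distribution can be large, though the evidence is narrow and the contaminants are unidentified. Screen against pre-column material with similar vesicle concentration and ice thickness. Once a short collection gives classes with real protein features, use it to budget the ligand dataset.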